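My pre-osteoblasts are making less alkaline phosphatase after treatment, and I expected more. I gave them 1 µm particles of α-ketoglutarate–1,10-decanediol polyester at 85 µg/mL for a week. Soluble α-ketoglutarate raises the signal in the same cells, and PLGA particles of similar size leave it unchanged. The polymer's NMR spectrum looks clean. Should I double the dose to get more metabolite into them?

The decanediol is what stands out. Pre-osteoblasts readily engulf these polyesters, receiving one diol per α-ketoglutarate, so doubling the dose could deepen the suppression. They barely take up PLGA, which makes that control insufficient.

Your maximum diol concentration is 85/284, about 0.3 mM. Free decanediol impairs growth from roughly 1 mM, but uptake may concentrate it inside cells.

Remake the polymer with better-tolerated 1,8-octanediol. Stir equal masses of diol and α-ketoglutarate under vacuum at 120 °C for 36 hours, then precipitate from dichloromethane into methanol. Adding polyethylene glycol to your present polymer would probably only soften the suppression.

Dissolve 50 mg in 1 mL of dichloromethane and probe-sonicate for two minutes in 10 mL of 2% polyvinyl alcohol. Evaporate the solvent, wash, and titrate around 20–30 µg per well in 24-well plates.

Diol toxicity is a likely but unproven explanation, so require alkaline phosphatase and mineralization above untreated, diol-only and size-matched PLGA controls. Also check macrophages with and without lipopolysaccharide, since decanediol particles can amplify inflammatory cytokines.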